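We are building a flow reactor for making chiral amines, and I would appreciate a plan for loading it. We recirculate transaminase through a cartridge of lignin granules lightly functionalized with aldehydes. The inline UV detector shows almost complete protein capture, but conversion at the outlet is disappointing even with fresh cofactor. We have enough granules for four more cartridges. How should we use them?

Pack one with your current material, one with about 1.5 mmol/g aldehyde, one with polyethyleneimine-coated granules, and one with current material reduced by borohydride. Protein retained in that last cartridge indicates noncovalent sticking. Light functionalization leaves hydrophobic lignin accessible, which probably inactivates transaminase while your detector reports excellent capture. Load all four identically, flush, and compare product formed per minute per gram at matched flow and low conversion. I would favor the dense or coated packing, though supporting data are scarce and coatings can also alter mass transfer.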